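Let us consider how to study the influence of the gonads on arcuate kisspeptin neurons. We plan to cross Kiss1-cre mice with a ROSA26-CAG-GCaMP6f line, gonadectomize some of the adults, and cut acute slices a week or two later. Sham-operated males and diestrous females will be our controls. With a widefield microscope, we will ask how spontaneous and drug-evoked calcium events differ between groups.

Your instinct will be to illuminate everything identically. The promoter is constitutive, so surely the slices should look alike. They don't. In both sexes, gonadectomy makes these cells several times brighter at rest. They aren't producing more baseline events, and a western blot reveals no clear increase in the sensor. Calcium may sit higher between events, but that has yet to be proved.

Why should you care? A camera has a ceiling. Gonadectomized tissue begins closer to it, and when you activate neurokinin-3 receptors with 100 nM senktide, that tissue also gives more fast events and a larger gain in amplitude. At control settings, you may lose the tops of those responses, and no analysis will bring them back.

Here is what you do. First, set aside two or three mice per group for a pilot. Use the same light, exposure and gain, low enough that nothing saturates at rest. Subtract background and compare the event-free signal. Then deliver the strongest stimulus in your protocol and look for clipping. If the gonadectomized slices stay in range and the controls stand well above noise, you may keep one setting.

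Second, and this matters most, if no setting does both jobs, change the illumination for each slice while holding exposure and gain steady. Make the baseline histograms line up. For senktide, keep the 90th percentile below 20,000 on a scale of 65,535. The gonadectomized slices will want roughly a third of the control setting, sometimes far less.

Third, you are now giving the groups different amounts of light, so measure the power and compare their bleaching. If resting brightness interests you, photograph every slice at one shared, unsaturated setting as well.

Fourth, subtract resting fluorescence from each trace and divide by that resting value. This is ΔF/F0. Any difference in resting calcium would carry into that ratio, so present it as relative fluorescence, and save claims about resting calcium for a calibrated ratiometric or lifetime experiment.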